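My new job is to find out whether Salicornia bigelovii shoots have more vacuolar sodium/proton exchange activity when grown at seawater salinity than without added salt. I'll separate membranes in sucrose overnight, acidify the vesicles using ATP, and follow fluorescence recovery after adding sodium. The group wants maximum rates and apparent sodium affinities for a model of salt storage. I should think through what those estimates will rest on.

First I must locate the tonoplast on a continuous gradient and pool its V-ATPase peak, for each treatment. From these shoots it bands overnight at an estimated 1.12 g/mL, or 26–31% sucrose, under both growth conditions. If I skimmed the customary band above 22%, I could end up fitting kinetics to a small, unrepresentative part of it.

I'll match each grinding buffer to that treatment's sap osmolality with sucrose and pellet microsomes at 100,000 × g. They'll go onto 20–45% sucrose for 14 hours at the same force and 4°C. I'll skip carbonate and urea, as leaky vesicles won't hold a pH gradient.

Then I'll take twelve 2 mL fractions, check densities by refractometer, and blot equal volumes for V-ATPase, plasma membrane H⁺-ATPase and PsbA. Each lane's V-ATPase divided by the summed signal gives its share. The pools will only be enriched, so I'll include vanadate in the assay to inhibit the plasma membrane pump. The sodium titrations for the model will be run on each treatment's pooled peak.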